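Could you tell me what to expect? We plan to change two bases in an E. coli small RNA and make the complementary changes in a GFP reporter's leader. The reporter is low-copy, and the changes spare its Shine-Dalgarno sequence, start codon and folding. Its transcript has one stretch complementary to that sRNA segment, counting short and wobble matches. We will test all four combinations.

You might fear crippling translation, but your changes avoid the initiation signals. What catches my attention is that you rely on one edit having one effect. A shared part can take several functions down with it, much as stripping lysines from GFP to prevent degradation also lowers its abundance, possibly through misfolding.

With small RNAs, the same bases can pair at two sites, so repairing one may give no rescue until both are compensated. That needs a second complement, and your transcript has none.

Go ahead with the single compensated reporter, dividing each reporter's empty-vector signal by its signal with sRNA. If pairing is direct, expect repression in the two matched combinations and weaker or no repression in the mismatched ones.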